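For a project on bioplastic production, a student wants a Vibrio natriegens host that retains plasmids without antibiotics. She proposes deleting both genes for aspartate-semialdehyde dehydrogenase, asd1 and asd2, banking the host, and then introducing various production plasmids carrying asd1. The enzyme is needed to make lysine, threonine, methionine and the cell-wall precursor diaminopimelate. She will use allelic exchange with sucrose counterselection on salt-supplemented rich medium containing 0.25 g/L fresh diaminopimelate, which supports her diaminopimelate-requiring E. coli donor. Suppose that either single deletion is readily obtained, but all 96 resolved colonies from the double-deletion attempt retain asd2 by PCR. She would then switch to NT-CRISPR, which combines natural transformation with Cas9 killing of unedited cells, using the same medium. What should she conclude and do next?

Zero out of 96 makes me ask whether the edit is rare or the edited cells are dead. Neutral resolution should give something approaching half deletions, and this result puts recovery below about 3%. Bad homology arms or an awkward locus could do that, but asd2 is readily deleted alone. Failed sucrose counterselection does not fit either, since the colonies resolved. The trouble appears only when the last copy goes, which points to inviability on these plates.

Why would the supplement fail? Degraded diaminopimelate is unlikely, because it is fresh and feeds the donor. But the donor only shows that E. coli can be rescued. Rescue requires transport into the cytoplasm, and I know E. coli does this through a cystine uptake system. Nothing here establishes that V. natriegens imports enough to build its wall, especially during fast growth in rich medium containing potential competitors for uptake. Lysine, threonine or methionine could be limiting instead, although rich medium should supply them. I favour inadequate diaminopimelate uptake, but that mechanism remains a guess.

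Would NT-CRISPR help? It removes unedited cells, and does nothing to keep edited ones alive. On the same medium I would expect empty plates or escapers.

What she actually needs is a host that depends on its plasmid, and that host never has to exist empty. If asd1 is supplied before the last chromosomal copy is removed, all four products are made internally, whichever one was limiting. Recovering deletions then would also test my explanation directly.

I am fairly confident she should read this as failed nutritional rescue and keep her present editing method. She should put asd1 on a counterselectable maintenance plasmid in the asd1 deletion strain, then repeat the asd2 exchange beside an empty-vector control. If deletions appear only with complementation, she should bank that complemented host, introduce each compatible asd1 production plasmid, and only then select for loss of the maintenance plasmid.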